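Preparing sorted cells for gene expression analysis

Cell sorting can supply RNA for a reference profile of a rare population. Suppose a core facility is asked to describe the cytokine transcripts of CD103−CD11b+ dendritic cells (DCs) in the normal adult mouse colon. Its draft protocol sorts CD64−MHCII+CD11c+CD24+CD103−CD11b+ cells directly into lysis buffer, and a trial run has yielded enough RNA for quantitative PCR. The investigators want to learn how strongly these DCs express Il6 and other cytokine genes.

Roughly 30% of the colonic cells with this phenotype express CD14, and they are of two kinds. Some are CD26+ DCs capable of inducing Th17 cells. The others are CD26− macrophages that lack CD64, F4/80, CD88 and CX3CR1 and thus survive ordinary macrophage exclusion. Because these macrophages are rich in Il6, the draft protocol would credit their transcripts to DCs. A CD14 dump would distort the profile in another way, by omitting an entire DC subset. The populations must be separated with both markers before lysis.

1. Dissect the same region from every mouse. Both CD14+ subsets are plentiful distally, and the macrophages are prominent proximally too.
2. Add CD14 and CD26 on separate channels. CD88 is also useful, as it marks conventional macrophages and transitioning monocytes more brightly than CD64 does.
3. Select live, lineage-negative CD45+MHCII+ cells and reject those bearing Ly6C, CD64 or CD88.
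4. Narrow to CD11c+CD24+ cells and then to CD103−CD11b+ cells.
5. View CD14 against CD26. Guided by staining controls, locate the CD14−CD26+ region with CD103+ DCs and the CD14+CD26− region with conventional macrophages.
6. Fill three tubes: CD14−CD26+ conventional DCs, CD14+CD26+ colon-specific DCs and CD14+CD26− atypical macrophages. If a single DC sample is required, combine the first two.
7. Record DC recovery as the parent count times the fraction in both CD26+ gates, measured for each mouse.

Keep some cells intact to verify the sort. The DCs should have dendritic processes and take up little zymosan, whereas the macrophages should be vacuolated and take it up readily. RNA from the trial run should be labelled as coming from "CD64−CD103−CD11b+ mononuclear phagocytes."

Support for this classification comes from one laboratory's adult mice at steady state. Precursor tracing and full transcriptional profiling are still needed, and the gates cannot be assumed to apply to inflamed or human tissue.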